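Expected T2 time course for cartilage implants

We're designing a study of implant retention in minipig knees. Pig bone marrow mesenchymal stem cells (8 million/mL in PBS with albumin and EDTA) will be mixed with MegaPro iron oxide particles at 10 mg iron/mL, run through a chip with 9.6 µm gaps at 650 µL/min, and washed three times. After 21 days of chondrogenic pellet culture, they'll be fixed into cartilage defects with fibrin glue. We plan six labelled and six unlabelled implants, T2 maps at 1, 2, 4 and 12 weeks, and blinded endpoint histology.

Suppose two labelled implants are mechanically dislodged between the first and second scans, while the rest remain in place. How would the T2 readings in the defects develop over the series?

The iron first has to enter cells that survive and form a pellet. Squeezing can damage cells, and heavy iron loading can impair chondrogenesis, but 9.6 µm gaps deform these roughly 15–20 µm cells only briefly, and just a small fraction of the surrounding iron enters. The washes remove most free particles, while lethally damaged cells contribute little to the pellet. Injury severe enough to undermine tracking should be evident as poor pellet formation before surgery, and it is unlikely here.

The label must then last through culture and implantation. Cells divide little in chondrogenic pellets, so dilution over 21 days should be modest. Some particles will be exported or degraded in lysosomes, but enough should remain in such densely packed tissue to shorten T2 clearly. Degradation and clearance continue in the joint, so a retained implant will gradually lose contrast. To mimic dislodgement, that loss would have to be nearly complete within a single week, which is unlikely in an intact pellet.

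Finally, iron could remain in glue or local macrophages after an implant leaves. Mechanical displacement carries away the cells and matrix holding most of it, however, so any residue should give at most a faint rim or small focus.

At week 1, all six labelled defects should therefore be dark, with T2 well below that of the unlabelled implants. At week 2, the two emptied defects should show an abrupt rise to around unlabelled values, or higher if fluid fills them, while the four retained implants still have short T2. The displaced pellets may appear as dark foci elsewhere in the joint. The retained implants should then drift towards unlabelled values through week 4 and may be indistinguishable by week 12, while T2 in unlabelled and emptied defects may fall as repair tissue matures. Your clearest evidence of loss will be the change between weeks 1 and 2, with late retention judged from anatomy and histology.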